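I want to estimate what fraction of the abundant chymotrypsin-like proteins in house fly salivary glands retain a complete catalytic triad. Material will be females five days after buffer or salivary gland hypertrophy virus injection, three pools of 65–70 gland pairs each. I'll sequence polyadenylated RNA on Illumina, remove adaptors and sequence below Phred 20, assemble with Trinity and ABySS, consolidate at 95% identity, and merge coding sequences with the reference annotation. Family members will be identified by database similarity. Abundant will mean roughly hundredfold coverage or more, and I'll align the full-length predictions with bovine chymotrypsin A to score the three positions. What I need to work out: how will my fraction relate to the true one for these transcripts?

The obvious reading is that my fraction should closely match the true one, because scoring His57, Asp102 and Ser195 only requires correct sequence and a sound alignment.

The main thing that could undo this is misassembly within a large family of similar genes. Chimeras or collapsed paralogues could hide an inactive member behind an intact one, or change the denominator. To move the fraction much, however, many abundant members would have to be nearly identical while differing in triad status. Consolidation at 95% mostly merges alleles, redundant assemblies and very recent duplicates, which will usually share the same three residues. Older inactive homologues should be divergent enough to assemble separately, and two assemblers plus the reference annotation give further protection.

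At hundredfold coverage after quality trimming, random read errors will almost never reach the consensus. Using full-length predictions avoids scoring a truncated contig as a lost residue. The conserved motifs around the triad, typically AAHC, DIAL and GDSGGP, anchor the alignment to bovine chymotrypsin even when overall identity is modest. Infection may change which transcripts count as abundant, but it will not change how their residues are scored.

The straightforward reading holds. My fraction should be close to the true value for these abundant transcripts, with no substantial bias in either direction and perhaps an occasional merged pair. I'll report the counts alongside it, since each sequence carries noticeable weight in a small set.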